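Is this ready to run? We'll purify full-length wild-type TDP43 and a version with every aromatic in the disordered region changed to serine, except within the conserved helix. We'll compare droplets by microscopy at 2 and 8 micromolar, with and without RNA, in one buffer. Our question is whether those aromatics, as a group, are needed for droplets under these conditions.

A substitution this extensive can knock out several activities together, and the one you were aiming at may then be blamed for everything. That misleads when you use the mutant to explain a further outcome. In cells, this design loses most skipping of a CFTR exon 9 reporter despite its intact helix, largely because it lacks two tryptophans that support splicing but aren't required for droplets. Anyone asking whether splicing needs condensation should therefore change only the phenylalanines.

You, however, are measuring droplet formation itself, and your claim concerns exactly the set of residues you will replace. Your mutant may well be a poor splicing factor, but no splicing takes place on the slide, so that defect cannot change your answer. Go ahead with the two proteins at both concentrations, and report the result as the collective contribution of those aromatics to condensation.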